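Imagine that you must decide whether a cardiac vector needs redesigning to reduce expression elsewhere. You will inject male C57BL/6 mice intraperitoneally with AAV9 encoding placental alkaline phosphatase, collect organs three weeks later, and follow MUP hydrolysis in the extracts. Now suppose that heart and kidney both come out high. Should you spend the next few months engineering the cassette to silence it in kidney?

Compare those kidneys with kidneys from vehicle-injected mice, in the same run, before you clone anything. Then look for the reporter another way, by staining tissue or measuring its mRNA. You see, in these animals kidney extract gives a high signal with no reporter present. We heat for an hour at 65 °C, we add L-homoarginine, and the signal is still there. No change to your cassette could remove that activity. So redesign only if treated kidney exceeds vehicle kidney and your second measurement confirms expression.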